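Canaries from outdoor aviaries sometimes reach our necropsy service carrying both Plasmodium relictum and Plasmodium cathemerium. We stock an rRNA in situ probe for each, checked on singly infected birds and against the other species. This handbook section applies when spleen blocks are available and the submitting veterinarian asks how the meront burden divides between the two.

The customary calculation, one species' count over both combined, conceals any meronts the probes miss. Passing controls does not exclude such losses.

1. Place a genus-probe section between the two species sections from every block, because shortfalls occur unpredictably.
2. Count matching areas, so that species densities A and B are comparable with genus density G.
3. Repeat the genus stain to learn the sampling scatter, and accept A/(A + B) only if A + B equals G within it.
4. Record any deficit, 1 − (A + B)/G, as unassigned beside A/G and B/G, since those meronts could belong to either species.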